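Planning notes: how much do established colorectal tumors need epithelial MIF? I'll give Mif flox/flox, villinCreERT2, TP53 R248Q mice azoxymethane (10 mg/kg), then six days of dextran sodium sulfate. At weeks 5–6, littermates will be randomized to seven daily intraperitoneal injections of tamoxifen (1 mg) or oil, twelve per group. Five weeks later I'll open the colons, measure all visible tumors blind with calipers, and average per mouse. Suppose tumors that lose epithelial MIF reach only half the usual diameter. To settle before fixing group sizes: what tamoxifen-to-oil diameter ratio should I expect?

The ratio would be 0.5 if every tumor in the tamoxifen group lost epithelial MIF. Will they? Villin-CreERT2 works well in normal intestine, but established colonic tumors can vary in villin expression and drug exposure, and each cell must recombine both alleles. Seven injections should delete Mif in much of the tumor epithelium, but I should expect some mosaic tumors and some that largely escape.

A few undeleted cells would matter little if I measured straight away. Here they have five weeks to expand, with exactly the growth advantage I am proposing, and their secreted MIF may also support deleted neighbors. Measuring every visible tumor puts these escapers into each mouse's average, while any deleted tumors that regress out of sight drop out. All of this pushes the ratio toward 1, and blinding and randomization cannot correct it.

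If a fraction f of measured tumors lose MIF and the rest grow normally, the ratio is 1 − 0.5f. That gives 0.6 with 80% deleted, 0.7 with 60%, and 0.8 with 40%. I don't yet know f, but this range matters for group size. Assuming a between-mouse standard deviation of roughly 25% of the control mean, twelve per group gives about 80% power at 0.7, whereas 0.8 needs about 25 per group.

I'll therefore estimate f in a small pilot taken to the same endpoint, staining tumors for MIF and scoring the epithelium specifically, since stroma and immune cells will remain positive. In the main experiment, I'll keep the all-tumor average as the primary comparison and also report size by MIF status.

I should expect a ratio above 0.5, with roughly 0.7 as a provisional planning figure, and fix the group sizes once the pilot shows how many tumors escape.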